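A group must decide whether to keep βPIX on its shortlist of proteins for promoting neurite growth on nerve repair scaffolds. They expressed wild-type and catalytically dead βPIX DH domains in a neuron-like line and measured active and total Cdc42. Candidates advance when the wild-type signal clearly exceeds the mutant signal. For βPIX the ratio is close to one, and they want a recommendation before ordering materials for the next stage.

The recommendation depends on what contributes to that ratio. Let A be pulled-down Cdc42 divided by total Cdc42, and let B be its value with the tag alone.

Now list the fragment's partners. Competition for substrates or activators lowers A, whereas competition for inhibitors raises it. Active non-muscle myosin II inhibits Dbl-family GEFs by binding their DH domains, so either fragment may release endogenous GEFs. Call that contribution R, and the fragment's own catalysis C. In a rough additive model at equal expression:

A(dead) = B + R

A(wild-type) = B + R + C

The group's score is therefore 1 + C/(B + R). It approaches one whenever C is comparatively small, even if R is large. Their rule could discard a strong activator.

The decisive step is to measure B with a parallel tag-only control and report A/B for each fragment. Similar values above one suggest noncatalytic activation. Measure Rac1 as well, since the output varies with cell type. Hold growth factor exposure and harvest times constant, because NGF transiently releases βPIX within about ten minutes.

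If R reflects displacement, three predictions follow.

1. Endogenous βPIX, precipitated with an antibody binding outside the DH domain, should carry less myosin IIB per unit recovered.
2. Blebbistatin, starting at 50 µM for 30–60 minutes, should independently loosen the complex and raise A.
3. Displacement should persist with dominant negative PAK1, and depleting GEFs, possibly several, should shrink R. This tests causal order, because active Cdc42 also dissociates the complex, apparently through PAK1 and myosin heavy chain phosphorylation.

R must be measured locally, as the evidence is sparse, laboratories report mixed results, and other mechanisms are possible. It may be negligible where myosin holds little GEF, and full-length dead GEFs may instead inhibit.

The group should retain βPIX until B is known. If both fragments exceed it, GEF release deserves follow-up.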